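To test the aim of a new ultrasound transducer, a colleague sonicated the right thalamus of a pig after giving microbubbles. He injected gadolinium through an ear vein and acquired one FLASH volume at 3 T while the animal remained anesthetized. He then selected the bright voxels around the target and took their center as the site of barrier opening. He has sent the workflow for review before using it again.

Images like this arise because gadolinium shortens T1 wherever it goes, including the blood that carries it. FLASH therefore brightens vessels along with leaky thalamus, and they can pull the calculated center off its true position. Substituting MPRAGE could bury faint leakage in anatomical contrast.

For the next pig, he should acquire T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE), in which flowing blood fades and enhancing tissue persists. Reasonable starting values are TR 700 ms, TE approximately 6.4 ms and 0.5 mm isotropic voxels, with coverage enlarged for the head. He should collect anatomy first, inject 0.1 mmol/kg and scan on a consistent schedule. After alignment, he should outline every fragment along the beam, verify vessel darkening and compare with the left thalamus. Slow veins and choroid plexus must be excluded in three planes before he computes the center.

These settings come from limited macaque work, and outcomes elsewhere are uneven. He should try both sequences in his own pigs, varying their order. FLASH remains usable if he adds pre-contrast subtraction and a vessel mask.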